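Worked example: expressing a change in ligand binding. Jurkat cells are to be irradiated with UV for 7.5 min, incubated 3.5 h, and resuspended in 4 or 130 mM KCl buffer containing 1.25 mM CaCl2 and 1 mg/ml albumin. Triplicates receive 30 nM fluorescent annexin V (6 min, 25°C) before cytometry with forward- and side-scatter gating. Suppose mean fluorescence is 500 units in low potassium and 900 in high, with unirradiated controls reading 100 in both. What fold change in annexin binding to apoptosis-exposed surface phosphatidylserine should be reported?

Consider what one of your cells goes through. After irradiation it spends 3.5 hours activating caspases and moving phosphatidylserine outward, usually with its membrane still intact. It is then resuspended and meets annexin for just six minutes at 25°C before being read, so it should still be in early apoptosis.

Could it take up label non-specifically? Pinocytosis over that time and at that temperature would capture very little from a 30 nM solution, whereas surface binding concentrates the protein enormously. Albumin also limits sticking. A ruptured cell would admit annexin and stain internally, but such cells should be a minority this early, and scatter gating removes many of them. To explain the extra 400 units, high potassium would have to rupture many more cells within minutes, which is unlikely.

Your unirradiated cells experience the same buffers and read 100 in both. That is a reasonable estimate of autofluorescence and baseline binding, and it should be subtracted because it isn't due to the induced apoptosis.

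Report (900 − 100)/(500 − 100) = 2.0-fold greater binding in high potassium. The raw ratio of 1.8 understates the change because it includes background.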